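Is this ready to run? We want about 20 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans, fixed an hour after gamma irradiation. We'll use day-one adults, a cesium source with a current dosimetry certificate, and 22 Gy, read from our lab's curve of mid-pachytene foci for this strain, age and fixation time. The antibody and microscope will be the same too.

Most people would ask about source decay, but your certificate covers that. I looked harder at your reliance on an existing calibration, since one made on a different kind of case drags the forecast toward that case. Guide distances that suit one RNA methylation editor, for instance, can leave another unable to reach its target.

In worms, the risk comes from using break yields inferred from crossovers and mammalian cells. They promise about two per Gy, whereas foci can rise by only 0.7. That gap is unexplained and other labs' findings are mixed, so a dose needs checking against local counts.

Your curve already is that check. It measures the same thing in the same animals, so nothing has been carried across. Your dose is also well below the 60 Gy at which foci redistribute along chromosomes. Go ahead at 22 Gy.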